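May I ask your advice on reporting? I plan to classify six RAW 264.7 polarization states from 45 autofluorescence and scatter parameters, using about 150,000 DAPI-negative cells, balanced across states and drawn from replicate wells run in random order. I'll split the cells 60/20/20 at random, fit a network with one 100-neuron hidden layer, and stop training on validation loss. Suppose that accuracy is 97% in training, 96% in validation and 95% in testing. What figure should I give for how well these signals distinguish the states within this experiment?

If the reported figure turned out to be misleading despite these tidy results, where would I look? My first suspect would be the random split, because cells from the same well appear in both training and testing. The network could recognise quirks of wells without the test score revealing it. However, each state spans replicate wells run in random order, so drift should not line up with state. Well quirks would need to rival the effects of polarization on size, granularity and autofluorescence across several wells, which seems unlikely. Holding out whole wells would check this, and I'd expect little change. Variation between culture days lies outside your claim about this experiment.

I also wonder whether one hidden layer understates the separation. A deeper network might gain a little, but 100 neurons give ample flexibility for 45 inputs, and only five percentage points remain. No such gain would alter the conclusion that the states are highly distinguishable. The two-point gap between training and testing likewise indicates only mild overfitting.

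I would report 95%, the test accuracy, since the training cells set the weights and the validation cells determined when to stop. I'd describe it as 95% accuracy on about 30,000 held-out cells from the same experiment, split at the cell level, against a chance rate of 16.7%, and include the confusion matrix to show how each state fares.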